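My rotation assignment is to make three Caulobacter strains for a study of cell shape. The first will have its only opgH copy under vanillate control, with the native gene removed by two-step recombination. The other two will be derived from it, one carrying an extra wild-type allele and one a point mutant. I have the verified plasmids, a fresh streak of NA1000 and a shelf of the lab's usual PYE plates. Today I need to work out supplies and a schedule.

I should build all three in M2G minimal medium containing 0.5 mM vanillate. The PYE on my shelf is faster, but it may yield almost no correct clones, however many I pick. OpgH makes glucans that protect the envelope in dilute surroundings, and PYE is dilute. That is a plausible mechanism rather than an established one.

Nobody has pinned down the delicate step, so my supply list includes induced M2G for electroporation recovery, kanamycin selection, nonselective outgrowth, sucrose counterselection and both sets of patch plates. I'll book three to five days at 30°C for each round of plates.

For the deletion, I'll run PCR across the locus, priming beyond both arms, on roughly 24 colonies that tolerate sucrose and have lost kanamycin resistance. If none is right, I'll recheck the medium and complementation before picking again. A true hit should die without vanillate, even on M2G.

The temptation will come when strain one grows happily in induced PYE. That permits routine culture there, but I must still go back to M2G to introduce each extra allele.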